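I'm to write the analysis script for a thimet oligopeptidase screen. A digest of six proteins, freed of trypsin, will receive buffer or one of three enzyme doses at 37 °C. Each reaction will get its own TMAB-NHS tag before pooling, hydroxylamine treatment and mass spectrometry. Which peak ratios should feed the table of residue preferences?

Leftover trypsin is the obvious worry, but it will be gone before the incubations begin. What bothers me more is that each sample meets a different bottle of reactive chemical before being measured. Such treatments can attack groups besides their target, shrinking the expected form as related forms appear. Membrane proteins show the pattern: warmed in harsh detergent for a blot, they can turn mostly into an aggregate band, so the real monomer looks scarce.

Here the shrinking form would be the correctly tagged peptide. My script would call its loss cleavage in an enzyme channel, while loss in the control would conceal cleavage. Since side reactions pick particular residues, I'd be tabulating the reagent's preferences along with the enzyme's.

TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys, and hydroxylamine won't take the iodine off. The search must therefore allow +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys. The script will then filter by sequence, discarding every peptide with any of the three, even if only its unmodified form is detected. The remaining ratios go into the table, with Cys, Tyr and His marked as untested.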